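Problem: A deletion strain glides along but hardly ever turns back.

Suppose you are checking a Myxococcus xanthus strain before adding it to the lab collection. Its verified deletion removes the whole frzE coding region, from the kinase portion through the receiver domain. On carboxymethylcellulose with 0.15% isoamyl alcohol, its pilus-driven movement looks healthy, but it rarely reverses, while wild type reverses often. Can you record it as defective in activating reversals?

Likely cause: The strain has no FrzE kinase, so the pathway cannot send its signal.

A low count at this dose can mislead when a mutant keeps the kinase but loses a brake. Cells with only the FrzE receiver domain disabled reverse more than wild type under weak stimulation, yet stop under strong stimulation. A strain like that needs a dose series before its defect can be named.

Your deletion takes out the kinase along with the receiver domain. There is no kinase left to be released from inhibition, and rare reversals are the expected behavior of a pathway null.

Action: Finish the ordinary comparison at the dose you chose. Image both strains every 15 seconds and follow each moving cell for at least 10 minutes. If the strains carry FrzS-YFP, count only direction changes accompanied by a pole switch, since stick-slip movements can mimic reversals even in a null. Divide the counts by tracked time. If the rate remains far below wild type, record the strain as a signaling null and store it.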